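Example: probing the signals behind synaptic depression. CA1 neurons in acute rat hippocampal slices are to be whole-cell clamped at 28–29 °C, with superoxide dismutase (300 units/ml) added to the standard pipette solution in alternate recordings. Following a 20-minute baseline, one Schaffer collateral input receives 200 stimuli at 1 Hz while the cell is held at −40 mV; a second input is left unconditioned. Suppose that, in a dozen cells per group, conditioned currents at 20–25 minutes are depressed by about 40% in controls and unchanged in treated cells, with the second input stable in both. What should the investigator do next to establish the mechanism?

First, let's ask whether prolonged dialysis could have washed out the plasticity. Our alternating controls have the same baseline and still depress by 40%, so that cannot explain the difference. The stable second input also argues against general drift masking depression.

Could the enzyme preparation act nonspecifically? At typical specific activities, we are adding roughly 0.1 mg/ml, or a few micromolar protein. That is osmotically negligible, and an impurity would have to abolish depression while sparing ordinary transmission, which is unlikely. Inactivated enzyme is a simple confirmation.

Dismutase also makes hydrogen peroxide, but superoxide largely ends up as peroxide anyway, so removal of superoxide is the likelier explanation. The enzyme cannot cross membranes, which places its action in the recorded cell.

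We therefore read this as input-specific depression requiring postsynaptic superoxide, and next we should find the source. NADPH oxidase is the leading candidate, so we would test a NOX2 inhibitory peptide against its scrambled version, then confirm by postsynaptic knockdown and rescue. Alongside, we would interleave inactivated dismutase, expecting normal depression, and catalase to test for a peroxide requirement. Checking that AP5 blocks the depression, and that dismutase spares NMDA currents, would help place superoxide downstream of NMDA receptors.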